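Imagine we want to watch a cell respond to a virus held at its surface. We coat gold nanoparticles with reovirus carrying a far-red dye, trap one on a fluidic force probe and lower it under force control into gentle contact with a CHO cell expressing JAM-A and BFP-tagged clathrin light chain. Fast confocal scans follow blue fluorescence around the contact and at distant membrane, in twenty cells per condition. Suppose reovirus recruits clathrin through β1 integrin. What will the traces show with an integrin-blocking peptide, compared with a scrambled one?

The signal begins as cytosolic BFP-clathrin, which concentrates at the membrane when engaged integrins recruit coat machinery. JAM-A can still hold the virus when integrin is blocked, so contact should persist in both conditions. Contact alone could recruit some clathrin, but gentle, matched forces make this a shared background that would have to be very large to conceal the viral response.

Recruited clathrin would normally leave with a vesicle and uncoat. Here the probe holds the particle, so the coat should tend to linger in view, and any departure of detached virions would mostly add fluctuations.

The emitted light must then reach the detector. Gold quenches fluorophores mainly within a few tens of nanometres, whereas a roughly 85 nm virion, its receptors and the membrane separate it from clathrin. Scattering from the particle adds a similar offset in both conditions, and BFP bleaching can be corrected using distant membrane. The far-red dye is spectrally well separated.

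With scrambled peptide, blue fluorescence at the contact should therefore rise above distant membrane over roughly tens of seconds to minutes, then plateau or fluctuate. With blocking peptide, the rise should be much smaller, delayed or absent. Distant traces should stay approximately flat in both, apart from bleaching.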